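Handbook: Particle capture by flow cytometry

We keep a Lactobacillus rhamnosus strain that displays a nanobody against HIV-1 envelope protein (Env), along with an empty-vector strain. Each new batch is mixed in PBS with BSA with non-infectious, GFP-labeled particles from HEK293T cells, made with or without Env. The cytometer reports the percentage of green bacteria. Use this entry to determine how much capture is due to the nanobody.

The usual approach subtracts the Env-deleted signal, which can understate capture because those particles can stick to lactobacilli more than Env-bearing ones do. Producer-cell glycoproteins probably bind bacterial lectins, which BSA cannot block.

1. Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA for samples and controls. This competing sugar should cut Env-deleted binding roughly fivefold while sparing capture. Omit it for mannose-recognizing binders.
2. Match stocks by p24 and titrate 2.5–20 µL at constant final volume to find the best separation from background.
3. Test both particles on both strains, using 3 × 10⁷ washed cells per tube. Initially include sugar-free duplicates, because the supporting evidence is limited.
4. Incubate for 4–5 hours at 4°C, wash away free particles, fix in 4% formaldehyde, and acquire.
5. Confirm that Env-deleted binding is low on both strains and capture has barely changed. Persistent background calls for a sugar titration.
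6. Report all four values. Calculate display minus empty-vector signal with Env-bearing particles, since some nanobody-independent binding survives the sugar.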